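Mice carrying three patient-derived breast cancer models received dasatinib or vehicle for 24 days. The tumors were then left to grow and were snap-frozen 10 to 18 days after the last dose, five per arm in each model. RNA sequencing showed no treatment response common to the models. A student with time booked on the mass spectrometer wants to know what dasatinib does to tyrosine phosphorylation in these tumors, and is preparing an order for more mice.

A quick calculation would wrongly write off the frozen tumors. With a half-life of hours, the fraction of drug left in plasma, 2^(−time/half-life), is negligible by day ten. That equation, however, contains no term for the state of the tumor.

Start instead from the tissue's history. Weeks of dosing allow drug retention, adaptation or a shift in cell composition. Which of these matters is unknown, but phosphorylation can remain low for one to three weeks afterward. The student should therefore expect a decrease and profile the stored tumors first.

The procedure follows from writing a site's signal as:

intensity ≈ handling × loading × model baseline × lasting treatment effect.

1. Ischemia changes phosphotyrosine, so hold handling constant by using immediately frozen tumors. Note their sizes and days off drug.
2. Obtain intensities by isobaric labeling, phosphotyrosine immunoprecipitation and metal affinity enrichment.
3. Divide out loading with each channel's median in the immunoprecipitation supernatant. A phosphopeptide median could divide out the treatment effect too.
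4. Cancel the baseline by taking log2(treated intensity / mean vehicle intensity) within each model. Test across models, apply Benjamini–Hochberg correction, and check that their directions agree.
5. If the remaining term reflects dasatinib, Src family kinases should fall together with substrates such as CDCP1 and tensin, and with DDR1 and ephrin receptors. Run kinase enrichment on the decreased phosphoproteins.
6. Check whether size, protein abundance or immune content accounts for that term. An unrelated drug should leave a different pattern.

Neither transcription nor growth appears in this expression. Suppression can accompany the negative RNA result and can occur in regrowing tumors, so it does not prove dependence on Src.

Evidence for persistence is limited to one drug and regimen. Estimate its size and duration from these samples, and add timed collections with tumor drug measurements if the mechanism matters.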